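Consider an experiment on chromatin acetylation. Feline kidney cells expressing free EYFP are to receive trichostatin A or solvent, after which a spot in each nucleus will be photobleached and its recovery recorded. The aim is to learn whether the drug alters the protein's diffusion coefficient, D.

A single D can shift without most molecules changing speed: a slow pool of a few percent, if present, is enough. Laboratories differ on finding one, so examine both groups. Simulate the actual bleach timing and nuclear outlines, and fit one component first. Add another only if it removes a misfit that recurs across experiments and is absent from purified EYFP in viscous solution. Because hindered diffusion can imitate two pools, read the parameters descriptively. If both components stay, compare fast D and slow fraction separately between drug and solvent.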